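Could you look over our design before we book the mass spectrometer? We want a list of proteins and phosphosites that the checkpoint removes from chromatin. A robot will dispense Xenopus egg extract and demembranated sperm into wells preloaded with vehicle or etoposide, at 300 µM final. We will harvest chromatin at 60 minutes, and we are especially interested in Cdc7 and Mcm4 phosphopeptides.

Reprogram the robot to deliver etoposide about 30 minutes after sperm, once a spare well shows formed nuclei. Preloaded drug traps topoisomerase II on decondensing chromatin, giving undersized nuclei with less Cdc7, which you would wrongly list as a checkpoint effect. Even caffeine-reversible Mcm4 phosphopeptide losses would probably depend on that shortage as well as checkpoint-driven dephosphorylation, because Cdc7 is ordinarily in excess.

Findings differ among laboratories, so first pilot dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. Harvest everything 60 minutes after sperm, and compare nuclear size, Cdc7 and Mcm4 phosphorylation.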